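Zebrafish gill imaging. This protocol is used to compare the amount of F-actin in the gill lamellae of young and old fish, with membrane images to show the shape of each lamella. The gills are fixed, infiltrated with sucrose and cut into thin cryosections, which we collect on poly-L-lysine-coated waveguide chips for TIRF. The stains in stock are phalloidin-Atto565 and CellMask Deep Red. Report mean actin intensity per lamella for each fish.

A quick double stain can overstate gill actin, because phalloidin paired with CellMask leaves dense bright spots on the chip.

1. Give each stain its own adjacent section and chip. The pairing causes the spots, so switching Atto conjugates will not help.
2. Measure actin on the phalloidin section after checking that nearby bare waveguide is spotless. This check matters because the evidence is limited and qualitative.
3. Before recording membranes, illuminate through the waveguide until the off-tissue background stops falling. CellMask also binds the chip, and bleaching reduces that glow.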